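Fluorescent dextran starts leaving cultured fly cells within minutes of being swallowed. The drug Latrunculin A slows both its entry and its escape, so treated cells eventually catch up with untreated ones, and a long incubation conceals a large uptake defect.

In Bacillus subtilis, the DNA-loading clamp ParB is rarely caught shut, probably because nucleotide hydrolysis soon springs it open. Mutants lacking hydrolysis accumulate shut clamps even away from DNA, exaggerating their loading. With dye and clamp alike, a longer stay inflates the signal.

Worked case

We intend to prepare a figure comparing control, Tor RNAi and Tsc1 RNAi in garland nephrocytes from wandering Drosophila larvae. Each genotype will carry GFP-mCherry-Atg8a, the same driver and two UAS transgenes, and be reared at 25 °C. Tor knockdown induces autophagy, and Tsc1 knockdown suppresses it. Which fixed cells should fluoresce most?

Each image records an amount whose lifetime the treatments may alter. A quickly cleared substance looks rare even under heavy traffic. Here the reporter stands for the dextran or shut clamp, and its digestion for escape or reopening. Digestion is probably very rapid in these cells, and experience with them suggests that Tsc1 RNAi will be brightest and Tor RNAi dimmest. Equating brightness with autophagy would invert the figure's message.

Fixed cells offer no labelling pulse to shorten, so use the depletion itself. Do not rely on large puncta or on mCherry, which is erratic. Outline whole cells, measure GFP minus background, and divide each larva's average by the control average, reading a drop as increased autophagy. Reports conflict, so confirm the predicted order yourself, adding Atg5 RNAi as a direct block that should brighten the cells.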